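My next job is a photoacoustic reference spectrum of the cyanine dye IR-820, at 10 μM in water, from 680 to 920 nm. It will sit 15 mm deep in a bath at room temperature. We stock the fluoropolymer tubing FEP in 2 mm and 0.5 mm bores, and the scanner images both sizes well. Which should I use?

Wall area per volume is 4/diameter, so the finer tube exposes a dilute solution to four times as much plastic. Even slight stickiness can capture much of a solute when there is that much to stick to. I remember that a sugar-chain enzyme can seem to dislike cellulose, probably just because it gets stranded on the fibres.

If FEP strands my dye, I could likewise mistake a surface effect for a property of the molecule. Its relative, indocyanine green, adsorbs to PTFE and seems to aggregate, giving a ring in cross-section, more even bands and a redshift of about 20 nm. With a different dye and plastic, that is only grounds for suspicion, and I can't borrow the number.

I'll take the 2 mm bore and test it for wall binding. Identical tubes of water and absorbance-matched copper and nickel sulfate will go alongside. After calibration on copper, nickel should match its cuvette spectrum if the scanner is sound. I'll keep the dye curve only if its cross-section is filled like the sulfates' and its whole-tube spectrum agrees with the cuvette's.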